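Taking a sample doesn't stop its chemistry. I've been reading that mouse blood left on ice for two hours can lose most of its plasma arginine while ornithine climbs, probably because the enzyme arginase keeps converting one into the other. The advice is to spin at once, freeze the plasma, and remove its proteins promptly on thawing. More generally, I should separate what I measure from whatever consumes it.

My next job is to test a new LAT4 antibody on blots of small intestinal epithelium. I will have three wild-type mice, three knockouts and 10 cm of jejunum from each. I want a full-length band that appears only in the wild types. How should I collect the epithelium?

My target also lies beside things that can consume it. LAT4 corresponds to arginine, and digestive proteases probably correspond to arginase. If collection mixes them, the band could disappear and I'd reject a good antibody. But the blood's demand for speed would mislead me, because the quickest method, scraping, probably does the mixing.

Scrapings can leave LAT4 unfit for blotting, whereas the slower release of washed villi yields usable protein, even for following phosphorylation changes. I'll wipe away mucus, wash pieces three times in calcium- and magnesium-free PBS, and give them 30 minutes in 2 mM EDTA, all at 0–4°C with inhibitors. Then I'll invert them in fresh PBS and lyse only the pelleted villi.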